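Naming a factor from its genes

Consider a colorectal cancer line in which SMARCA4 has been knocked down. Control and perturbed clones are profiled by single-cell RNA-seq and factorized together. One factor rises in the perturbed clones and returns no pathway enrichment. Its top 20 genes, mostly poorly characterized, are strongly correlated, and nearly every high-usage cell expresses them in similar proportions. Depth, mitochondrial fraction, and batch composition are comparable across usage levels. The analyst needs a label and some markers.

NMF can assign cells to one factor either because they express the same genes or because each expresses a different portion of its gene list. The second possibility matters when an unannotated factor has weakly coexpressed genes, especially after a chromatin regulator is perturbed. Such a factor may represent transcriptional variability, and it calls for comparing cell similarity and clone dispersion with factors fitted to shuffled data.

Here, however, the leading genes rise together, in similar proportions from cell to cell. A variability axis would remain incoherent even at its highest usage. The empty enrichment result is unsurprising, since pathway databases say little about poorly characterized genes, and the quality measures give no reason to suspect an artifact.

Annotate the factor in the ordinary way. Rank its genes by their scores, name it after two or three leading members, and record it as a coexpressed program of unknown function. Choose markers that are well detected in high-usage cells and low elsewhere. Finally, compare median usage between control and knockdown clones, treating each clone as one observation.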